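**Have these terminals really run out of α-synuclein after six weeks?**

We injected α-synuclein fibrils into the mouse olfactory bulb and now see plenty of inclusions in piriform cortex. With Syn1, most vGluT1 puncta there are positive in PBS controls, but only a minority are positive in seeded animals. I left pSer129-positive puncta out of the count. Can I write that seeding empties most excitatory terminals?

Stain adjacent sections from both groups with a C-terminal antibody, such as Syn9027, before writing that. Syn1 binds residues 91–99 at the fibril core's edge, so aggregated protein may go unseen, even in pSer129-negative puncta.

For each antibody, average background-subtracted intensity within vGluT1 puncta per mouse, then report 100 × (1 − seeded mean / PBS mean). Two declines support real depletion. If most puncta stay positive with the C-terminal antibody, though, they still contain protein. Masking would be a plausible but unproven explanation, so also test whether your cutoff creates the gap.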